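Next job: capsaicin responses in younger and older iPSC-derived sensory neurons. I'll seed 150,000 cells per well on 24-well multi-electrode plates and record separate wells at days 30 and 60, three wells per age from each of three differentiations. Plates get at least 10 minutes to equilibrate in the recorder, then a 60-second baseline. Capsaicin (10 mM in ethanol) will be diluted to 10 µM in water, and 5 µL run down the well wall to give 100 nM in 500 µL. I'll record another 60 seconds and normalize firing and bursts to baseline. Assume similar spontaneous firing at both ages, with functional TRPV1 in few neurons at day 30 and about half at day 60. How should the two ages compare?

Let me check the dose first. Going from 10 mM to 10 µM leaves 0.1% ethanol, and the next hundredfold dilution gives 100 nM capsaicin in 0.001% ethanol. That is far too little ethanol to stimulate TRPV1 appreciably, and the added water lowers osmolarity by only about 1%. Capsaicin is soluble at 10 µM, and 100 nM is submaximal but within its active range.

Could the addition itself provoke firing? Sensory neurons can respond to movement and temperature changes, and their sensitivity may change with age. To confuse the comparison, though, that response would have to rival the recruitment of a sizeable share of the culture. Running 5 µL down the wall of an equilibrated well is a small disturbance, so I think that unlikely.

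I also wonder about delivery within 60 seconds. Diffusion alone would be too slow, so I am relying on flow from the addition and convection in the warmed well. Incomplete mixing could delay or blunt the response, but both ages share the same geometry, and it would have to keep nearly all the drug from the cells to erase the contrast. I would expect variable onset more than complete failure.

With similar baselines, normalization should preserve the difference. I expect day 60 cultures to show a clear rise in firing, and probably in bursts, while day 30 cultures stay near baseline or rise slightly. The exact fold change can't be predicted from the proportion expressing TRPV1, but the older neurons should respond more strongly.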